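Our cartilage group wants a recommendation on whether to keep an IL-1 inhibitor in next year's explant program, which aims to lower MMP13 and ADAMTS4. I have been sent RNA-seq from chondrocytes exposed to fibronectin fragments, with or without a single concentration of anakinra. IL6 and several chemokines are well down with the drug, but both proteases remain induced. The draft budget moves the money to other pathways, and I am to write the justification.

That budget assumes the proteases do not need IL-1, which I cannot yet tell. They might simply reach maximum expression at lower IL-1 doses than IL6 does. Sorting genes by their response to one anakinra concentration could then discard the very targets most sensitive to IL-1.

Before recommending anything, I will request an IL-1β dilution series at the sequencing time point, continued until both proteases are at baseline. Effective ligand under blockade is L/(1 + B/K), where L is ligand concentration, B is anakinra concentration and K is its dissociation constant. If a protease saturates at a hundredth of the exposure, I must remove over 99% of the activity before it even starts falling.

We will then find a nontoxic anakinra dose that silences both protease responses to fully inducing IL-1β, covering plausible endogenous levels, and rerun vehicle, fragments and IL-1β with and without it. Unchanged fragment responses beside successful blockade would justify moving the money. Reduced responses would favor keeping the inhibitor. Until then, I will mark the decision as pending.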